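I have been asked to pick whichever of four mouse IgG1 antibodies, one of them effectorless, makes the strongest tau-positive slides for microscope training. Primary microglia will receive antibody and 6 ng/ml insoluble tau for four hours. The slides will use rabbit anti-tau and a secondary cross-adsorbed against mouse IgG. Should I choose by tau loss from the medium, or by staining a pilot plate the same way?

The secondary might be suspected of detecting the treatment antibodies, but cross-adsorption deals with that. More interesting is that a fixed cell shows only the balance of intake and disposal, so slow disposal can pass for heavy traffic. Conversely, the IL-10 receptor is rarely caught in certain compartments that it reaches, probably because it moves through quickly.

My effectorless antibody may well give twice the control staining, probably through poor clearance, while good clearers look dim. That would spoil a ranking of efficacy. But I only need visible tau at four hours, whatever keeps it there, and loss from the medium wouldn't tell me that. I will stain the pilot plate and take the brightest condition.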